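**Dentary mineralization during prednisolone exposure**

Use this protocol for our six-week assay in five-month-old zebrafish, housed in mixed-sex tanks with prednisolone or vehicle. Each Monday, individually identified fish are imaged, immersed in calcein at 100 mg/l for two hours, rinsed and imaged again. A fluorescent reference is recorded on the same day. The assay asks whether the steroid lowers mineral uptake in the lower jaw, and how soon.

The essential step is to keep skin out of the measurement. Calcein labels the dead caps of breeding tubercles, keratinized spikes arranged in a disc and a row on either side of the jaw. A patch can shed and lose its label within a day, then take 7–14 days to stain again. In a whole-jaw outline this resembles drug-induced loss followed by recovery, and no background or baseline subtraction removes it.

1. **Log any spawning.** Caps are particularly likely to come off afterward.
2. **Chart the tubercles at every visit.** Lay the anesthetized fish belly up and use both reflected light and fluorescence, then add a side view to reveal projecting cones. Include females, since they can also have jaw tubercles.
3. **Acquire a confocal stack from the surface into the dentary.** Hold settings constant for comparability, set the pinhole near one Airy unit to separate the layers, and record reflection to mark the surface.
4. **Mask the epidermis before projection.** Orthogonal views show hollow cones above the bone, whereas brightness cannot tell them apart. Redraw the boundary for each stack because skin thickness differs.
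5. **Select bone by landmarks.** Favor a stretch clear of tubercles, which may dim the tissue beneath them.
6. **If limited to widefield, exclude by position.** Discard all areas with tubercles on any Monday, out to the edge of their glow, because a dark patch may light up later. Sample background elsewhere.
7. **Calculate uptake.** Use F = (mean bone − mean background) / mean reference to allow for instrument drift. Subtract prestaining F from poststaining F to remove earlier label.
8. **Measure the tubercles separately.** Bone readings that follow them, fall suddenly on one side or recover in one to two weeks suggest contamination.
9. **Validate the assay.** The caps' share of the signal is unmeasured and the correction is based on anatomy. Compare masked with unmasked pilot values, locate the dye in endpoint cryosections, and check conclusions by micro-CT or histology.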